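Hot thiolate is used to uncover thiols by removing their methyl caps. With certain biaryls bearing two neighboring capped sulfurs, it can instead discard one sulfur and form a new ring. Since the caps disappear from the spectrum either way, the ring is easily accepted as the intended product.

DNA footprinting reagents have an equally narrow job, which is to mark guanines and adenines for cutting. For reasons still unknown, they also produce cuts at the thymine analogue aminoallyl-dU, adding bands that resemble real sites. Both procedures meet an unusual substrate and generate something mistaken for their normal output.

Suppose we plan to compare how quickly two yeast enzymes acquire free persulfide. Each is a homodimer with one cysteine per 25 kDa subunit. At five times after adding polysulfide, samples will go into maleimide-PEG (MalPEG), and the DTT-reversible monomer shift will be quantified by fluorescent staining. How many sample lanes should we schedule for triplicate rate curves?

The unusual substrate here would be a pair of subunits joined through extra sulfurs, and the deceptive output would be PEGylated monomer. In a dimeric repressor, single-cysteine protein can be completely crosslinked by polysulfide yet give exactly this reversible shift, probably because labeling severs the link. Whether the yeast enzymes do so needs checking. If they do, the curves will overstate free persulfide, and the apparently faster enzyme may simply crosslink faster.

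The shift supports sulfur uptake, but the form present before labeling must come from an unlabeled aliquot. For the 30 samples, schedule 90 lanes: one unlabeled, one with 1–5 mM MalPEG, and one with MalPEG then excess DTT. Stagger the starts so that each gel's incubations finish together, and load promptly on non-reducing SDS-PAGE without boiling. Plot dimer/(dimer + monomer) from the unlabeled lanes, and fit the shifts as free persulfide or longer chains only if that fraction stays negligible.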